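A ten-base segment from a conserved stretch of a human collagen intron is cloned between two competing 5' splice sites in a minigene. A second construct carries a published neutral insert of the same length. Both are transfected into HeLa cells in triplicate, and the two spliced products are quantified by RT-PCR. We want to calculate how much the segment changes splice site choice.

Write distal use, distal / (distal + proximal), as baseline plus insert effect. Subtracting constructs gives candidate effect minus control effect, so zero can mean equally active. A control screened only for exonic enhancers and silencers can contain an intronic element, usually suppressing the intron-proximal site and lowering your estimate.

To shrink that term, screen controls and junctions against conserved intronic motifs too. Since unrecognized motifs also act, measure six to nine unrelated, length-matched controls. Reclassify those shifting as their motifs predict, subtract the average of the rest, and judge the difference against their spread.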